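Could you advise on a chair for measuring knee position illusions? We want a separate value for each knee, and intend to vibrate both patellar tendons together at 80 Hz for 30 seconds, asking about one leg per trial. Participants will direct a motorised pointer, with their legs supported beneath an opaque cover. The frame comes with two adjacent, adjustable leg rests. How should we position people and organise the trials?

A glimpse of the legs would weaken the illusion, but your cover takes care of that.

I would think harder about seeking a value for one side while stimulating both. A question can single out a limb without making the nervous system do so. If its estimate includes the gap between left and right signals, raising both together narrows that gap and yields a smaller response.

On adjacent rests, your participants' shins would be aligned, and the unreported knee would supply the second signal. You might underestimate both illusions, and attribute to each knee a number that partly reflects the other.

This happens at the elbow. With parallel forearms, vibrating the other biceps takes roughly a fifth, or 2–3°, off the extension illusion shown on a pointer, probably through a comparison of spindle signals. Rotating the other forearm outward nearly abolishes the effect. Neither the size nor the remedy can be assumed for knees, particularly as legs are harder to turn through 90°.

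Run a pilot before fixing the rests. Always vibrate the judged knee, with the other leg either parallel or swung comfortably outward at the same knee angle and height, and with its vibrator either on or off. Randomise at least three repeats of the four conditions, waiting for baselines to recover. In each posture, subtract the two-leg illusion from the one-leg illusion. Have people judge the repositioned leg too, to check that its vibration remains effective. If the reduction disappears with the legs apart, build the chair that way. If it persists or is uncertain, vibrate only the knee being judged.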